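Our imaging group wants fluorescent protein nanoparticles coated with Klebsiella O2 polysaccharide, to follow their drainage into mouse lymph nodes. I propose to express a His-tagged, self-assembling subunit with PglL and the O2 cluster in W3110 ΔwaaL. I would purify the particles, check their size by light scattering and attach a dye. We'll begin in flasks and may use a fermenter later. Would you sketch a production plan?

Begin by establishing how many subunits receive O2. Bare subunits can assemble and bind nickel resin too, so a good yield of uniform particles doesn't show that they are well coated.

The host deserves particular attention. W3110 ΔwaaL still carries wbbH-wbbL, part of its defunct O-antigen pathway, and these genes suppress glycosylation with PglL and O2. Deleting them can make the difference between roughly 10% and roughly 90% conversion. Some other systems work well with only waaL removed, so get a figure for your construct before changing anything.

1. Induce a small flask of your strain and a matched culture without PglL.
2. Denature whole-cell lysates thoroughly so that the particles separate into subunits. Run an anti-His Western and take an unsaturated image.
3. Measure the PglL-dependent ladder above the unmodified subunit, and divide it by the total subunit signal. If most subunits are glycosylated, keep the host and proceed to purification.
4. If the share is low, confirm that O2 is being made, for instance by probing the cells with an anti-O2 antibody.
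5. With synthesis confirmed, use lambda Red to remove all five genes from wbbH through wbbL. This is the change likely to matter most. Nanoparticle conjugate made in the deletion host retains the native O2 structure.
6. Put the same plasmids in the new strain, grow it beside the parent, and measure conversion and yield per litre. Total sugar output in flasks seems to rise too, but support for that is slim, so plan from your own measurements.
7. Should conversion stay poor, examine O2 supply and PglL expression first.

The advantage hasn't been established in fermenters, so repeat the comparison if you move to one. For the imaging batch, use the original host if its first blot shows mostly glycosylated subunit. Otherwise, purify and label particles from whichever strain does better in the paired flasks.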